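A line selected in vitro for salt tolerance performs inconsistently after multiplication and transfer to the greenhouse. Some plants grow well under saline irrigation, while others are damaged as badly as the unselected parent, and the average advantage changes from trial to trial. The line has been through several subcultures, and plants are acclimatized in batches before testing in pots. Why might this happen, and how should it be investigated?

The line is probably a mixture or chimera of tolerant and sensitive cells that sorted out during subculture. Alternatively, selection produced temporary adaptation that is fading, while uneven acclimatization and pot salinity could explain differences between trials.

Propagate separate subclones from about ten plants, including good and poor performers. Acclimatize them alongside the parent for four weeks, then randomize six to eight similar-sized plants per subclone to each of saline and control treatments. Raise salinity gradually, monitor drainage conductivity, and compare growth relative to controls.

Consistent subclone differences indicate a mixture, so rebuild from the best using axillary buds. Scatter that disappears implicates the earlier testing conditions. If none beats the parent, reselect, and confirm tolerance after two or three salt-free passages before multiplying.

If you later sequence, compare each plant separately with the parent, since pooling or requiring agreement can hide deletions that only some carry. Check candidates in roots and leaves of more good and poor performers.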